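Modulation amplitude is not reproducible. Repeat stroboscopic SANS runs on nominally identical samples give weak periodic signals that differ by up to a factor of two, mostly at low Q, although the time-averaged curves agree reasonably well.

My best bet is that the samples experience different drive amplitudes or timing, which would change the modulation while barely affecting the average. First check that the differences exceed the noise, though. Fit sine and cosine terms over a broad low-Q band, since amplitudes only two or three times their errors can easily differ twofold.

Then split each run into halves, and measure one sample twice untouched and once after remounting.

- If remounting changes it, suspect position, thermal contact or bubbles. Fix the cell position and filling, and measure the stimulus at the sample.
- If the phase wanders or the halves are stronger than the whole, suspect timing. Trigger from the measured drive, reject incomplete cycles, and rebin the events.
- If the amplitude drifts within a run, suspect warming or sample history. Standardize the pre-cycling and discard the initial transient.
- If only different samples disagree, a few aggregates may dominate the low-Q response. Filter or spin if appropriate, check by DLS, and match sample ages.
- If the signal is around 0.1% or less and varies with beamstop alignment, check the detector. Some multiwire detectors have their own frame-locked modulation, which spreads from leaked beam along the wires into low Q. Minimize the leakage.

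Also run a blank with the same drive, framing and beamstop, and fold the sample data at an unrelated period. These reveal periodic background and the noise floor, respectively. If the blank modulates, subtract its sine and cosine terms from the sample's. Normalize each time bin by its own monitor counts, since a beam spot can carry the detector's modulation.

If the variation persists, compare phases and Q dependence, and quote the scatter between repeats as the amplitude uncertainty.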